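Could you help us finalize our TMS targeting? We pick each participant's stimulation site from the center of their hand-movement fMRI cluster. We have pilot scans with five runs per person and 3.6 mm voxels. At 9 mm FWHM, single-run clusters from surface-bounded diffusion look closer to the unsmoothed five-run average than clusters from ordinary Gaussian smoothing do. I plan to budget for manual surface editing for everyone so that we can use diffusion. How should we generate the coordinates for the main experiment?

Before paying for the editing, find out whether a smaller Gaussian, or none, gives equally good targets. With voxels that large, surface boundaries sever many connections, and 9 mm diffusion pools far fewer voxels than a 9 mm Gaussian. Its clusters may resemble your unsmoothed average simply because they have been smoothed less.

First, rebuild the average with the tested run left out. At present they share noise, which probably favors the gentler filter.

Second, produce maps without smoothing and with each filter at 3, 6, 9 and 12 mm.

Third, calibrate the filters. Generate a few hundred white noise volumes with variance one and process them on each pilot participant's grid and graph, including any upsampling done for the navigation system. In each gray matter voxel, the reciprocal of the output variance across volumes is N, the effective number of voxels pooled.

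Fourth, and most importantly, find the smaller Gaussian width that reproduces diffusion's median N, and make maps with it. See whether the two leave similar residual variance in your scans, as white noise only approximates real, spatially correlated noise.

Fifth, chart Dice, correlation and absolute error against N, along with the distance from each target to its held-out counterpart. Keep between-run reliability and the proportion of activation in gray matter in a separate table. A very stable coordinate can still be misplaced.

Then decide. If diffusion beats both its matched Gaussian and unsmoothed maps, you have grounds for funding the surfaces. If the filters trace the same curve, take coordinates from the best Gaussian width. If neither improves on unsmoothed maps, diffusion was just doing less damage, and unsmoothed targets are reasonable for this protocol, though not necessarily for others.

Until then, your budget justification should describe closer agreement at equal FWHM that may reflect weaker smoothing. Revisit the choice if you move to smaller voxels, where boundaries are likely to be more useful.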